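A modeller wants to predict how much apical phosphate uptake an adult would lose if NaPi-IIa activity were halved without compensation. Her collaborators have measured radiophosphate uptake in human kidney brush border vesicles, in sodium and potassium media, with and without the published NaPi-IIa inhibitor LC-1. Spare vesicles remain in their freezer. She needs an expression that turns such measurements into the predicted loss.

The usual calculation halves the LC-1-sensitive fraction, but this exaggerates the loss because LC-1 blocks all three SLC34 transporters.

To see why, write sodium-dependent uptake, NaCl minus KCl, as a sum. Let A come from NaPi-IIa, B from NaPi-IIb/c, and R from non-SLC34 carriers. Vehicle gives V = A + B + R, while saturating LC-1 leaves P = R. Hence V − P = A + B, and no rearrangement isolates A. Although B is negligible in mice, it is roughly 20–40% of V in humans, enough to double an adult estimate at worst.

A third measurement solves the problem. Run the selective NaPi-IIa inhibitor BAY-767 alongside vehicle and LC-1 on the same preparation. It leaves S = B + R, so A = V − S and B = S − P.

The predicted percentage loss is therefore 50 × (V − S)/V.

This derivation assumes complete, selective block, so titrate both compounds and look for plateaus. The prediction describes vesicle uptake and does not establish reabsorption in a living person.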